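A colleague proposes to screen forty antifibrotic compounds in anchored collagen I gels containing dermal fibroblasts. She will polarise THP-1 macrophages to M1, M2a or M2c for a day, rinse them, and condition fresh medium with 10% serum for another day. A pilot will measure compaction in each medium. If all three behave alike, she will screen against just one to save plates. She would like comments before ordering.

Most people would start by rinsing, as she does, because it keeps the polarising agents away from the fibroblasts. Yet it could make her drop two conditions for the wrong reason. In this assay, macrophages from one monocytic line, and possibly others, yield late media that all reduce compaction without clear subset differences. Their first-day media do differ, with compaction rising from M1 through M2a to M2c.

The most valuable change is to keep the medium she would have aspirated at 24 hours and test it beside the later harvest.

That medium still contains the agents, and LPS with IFN-γ has its own effect on compaction. A compound could therefore score by altering the response to carryover. She should prepare three cell-free controls, each incubated for 24 hours: LPS at 100 ng/mL plus IFN-γ at 20 ng/mL, IL-4 plus IL-13 at 20 ng/mL each, and IL-10 at 50 ng/mL.

The pilot then compares early, late, agents-only and plain media at 72 hours. Serum drives compaction and must be equal throughout. Should late medium distinguish her subsets, she can screen in it.

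Should only early medium distinguish them, in a way the controls do not reproduce, she can quantify its factors in three batches and make agent-free cocktails at the means. One M1 formulation contains TNF-α 10.052, IL-1β 0.842, IL-12 0.006, IL-8 13.637, IL-18 0.339, MCP-1 89.730 and TGF-β 9.999, all in ng/mL. It yields less compaction than M2 cocktails in 2.5% serum, although such partial mixtures may not resolve the two M2 subsets. To check hers, she should restore the agents to an aliquot of each at the doses above, and require a closer match to early medium than the agents achieve alone.

I recommend running the expanded pilot now and ordering the compounds once it has identified the screening medium.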